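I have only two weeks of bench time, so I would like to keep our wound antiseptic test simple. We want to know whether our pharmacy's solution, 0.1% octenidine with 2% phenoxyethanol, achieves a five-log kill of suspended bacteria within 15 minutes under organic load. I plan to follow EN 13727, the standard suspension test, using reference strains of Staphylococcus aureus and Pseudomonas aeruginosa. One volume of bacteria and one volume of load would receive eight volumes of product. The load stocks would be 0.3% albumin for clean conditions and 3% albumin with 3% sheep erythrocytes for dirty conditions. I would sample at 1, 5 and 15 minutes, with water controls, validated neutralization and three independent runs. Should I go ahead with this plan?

Mixing one part bacteria, one part load and eight parts product leaves 0.08% octenidine and 1.6% phenoxyethanol. The loads fall tenfold, to 0.3 g/L albumin for clean conditions and 3 g/L albumin with 3 mL/L erythrocytes for dirty conditions. Those are the standard final concentrations, so the stocks are right, and testing at 80% strength is slightly conservative.

Could the load soak up the antiseptic? Octenidine at 0.8 g/L is about 1.3 mM, while the dirty albumin is about 45 µM. Even five molecules bound per albumin would remove less than a fifth. The erythrocytes add some tens of micromolar membrane lipid and about 15 µM hemoglobin, and the bacteria contribute less still. We should retain a large excess over the few milligrams per liter that inhibit growth, and any slowing by the load is part of what we want to measure.

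That excess makes carryover worth considering. A tenfold dilution into neutralizer still leaves 80 mg/L octenidine, enough to keep killing after sampling if it remained active. However, neutralization validation tests exactly this, and it is already included, so we have no reason to expect an inflated kill.

The counting range also works. A standard suspension of 150 to 500 million cells per milliliter becomes 15 to 50 million in the mixture. A five-log kill leaves 150 to 500 per milliliter, or 15 to 50 colonies per milliliter plated after neutralization. The method is built to resolve that threshold, and blank plates would put us beyond it.

As for time, two organisms, two loads and three sampling points give twelve test samples per run, or 36 overall, plus controls. Allowing a few days for subcultures, a bench day per run and two days for each incubation, we can fit three independent runs into two weeks, particularly as incubations can overlap.

We can be confident that this design will answer the question about suspended bacteria under organic load, so we should go ahead as planned.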